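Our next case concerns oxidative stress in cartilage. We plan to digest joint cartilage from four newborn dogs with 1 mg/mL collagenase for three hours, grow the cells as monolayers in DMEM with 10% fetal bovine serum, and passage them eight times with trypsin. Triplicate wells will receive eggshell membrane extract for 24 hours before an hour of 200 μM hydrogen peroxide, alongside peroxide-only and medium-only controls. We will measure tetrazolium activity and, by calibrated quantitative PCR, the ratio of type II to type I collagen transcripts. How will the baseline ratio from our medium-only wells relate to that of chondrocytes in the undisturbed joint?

Chondrocytes maintain their identity partly through their surroundings. In the joint they are rounded, enclosed in matrix and exposed to little oxygen, and they transcribe abundant type II collagen with very little type I. When we release them and grow them on plastic in serum, they spread, form actin stress fibres and divide. SOX9 activity falls, type II collagen expression declines, and type I rises. This dedifferentiation starts within the first passage or two and is usually extensive by the fourth or fifth.

We plan eight passages, with nothing to preserve the cartilage phenotype. Newborn cells grow well, but their youth will not protect them through that much expansion. Our medium-only wells will therefore hold largely fibroblast-like cells, and calibrating the PCR will simply let us measure that change accurately.

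We should expect a baseline ratio far below that in the joint, probably by a hundredfold or more as a rough estimate. Type I transcripts may well outnumber type II, which could approach the detection limit.

All our wells share this history, so we can still compare treatments, but any protection by the extract would apply to dedifferentiated cells. To draw conclusions about cartilage, we should use primary or first-passage cells, or redifferentiate them in alginate or pellets and confirm recovery. We should also save RNA from fresh cartilage as our reference for the native ratio.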